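A histologist would assume that warmth helps a stain soak in. Yet unfixed, thawed human brain digests itself in warm Golgi-Cox solution, probably before the metal salts arrive, and few neurons appear. Staining on ice preserves many more.

A biochemist might likewise expect protein droplets to wait until tomorrow. Some proteins condense once their solubility tag is removed, and arginine dissolves the young droplets more readily than old ones. Both materials go on changing until something stops them.

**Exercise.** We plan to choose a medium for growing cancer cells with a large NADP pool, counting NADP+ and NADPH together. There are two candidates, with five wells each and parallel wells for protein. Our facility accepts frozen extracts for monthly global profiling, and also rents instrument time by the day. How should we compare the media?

**Solution.** Monthly profiling leaves reactive molecules waiting. The cofactors correspond to the neurons or young droplets, and probably decay and interconvert during generic extraction and storage. Each medium may give an extract with different chemistry, so losses needn't cancel, and either could falsely win. Cold alone is no assurance here.

Untargeted profiling can reverse an NADP difference despite matched replicates, so book a day for targeted LC-MS. Remove the medium and immediately add cold 40:40:20 acetonitrile:methanol:water with 0.1 M formic acid. After three minutes on ice, add 9 µL of 15% ammonium bicarbonate per 100 µL, since prolonged acid destroys NADPH. Spin cold, measure both forms that day against fresh standards, and divide their sum by protein. Before choosing, check spike recovery for both media, and see whether precursors and pentose phosphate intermediates support the ranking.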